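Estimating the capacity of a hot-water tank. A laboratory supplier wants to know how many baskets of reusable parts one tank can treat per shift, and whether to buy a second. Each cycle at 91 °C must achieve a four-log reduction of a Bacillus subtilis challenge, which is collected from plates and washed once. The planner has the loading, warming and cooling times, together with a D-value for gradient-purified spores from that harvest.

Capacity depends on the hold, and this D-value will probably make the tank look too productive. Wet heat kills lightly washed spores more slowly than their purified counterparts, particularly after growth on plates, even if core water, calcium dipicolinate and germination are identical. Since no general conversion exists, measure survival of the once-washed challenge at 91 °C in the tank water and read off the four-log time. Add warming, cooling, handling and a margin for batch differences. Divide the shift length by this total, rounding down, before deciding on another tank.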